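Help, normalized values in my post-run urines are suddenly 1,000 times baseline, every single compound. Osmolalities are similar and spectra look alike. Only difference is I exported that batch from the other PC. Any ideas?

It's almost certainly a units or export setting on the other PC. A uniform factor of 1,000 suggests µM versus mM for the compounds, or osmol/kg versus mOsm/kg in the denominator. If you normalize to creatinine, check mmol/L versus µmol/L there.

The next suspect is regional number formatting. If one PC uses decimal commas, 1,234 can be read as 1234, which gives exactly this factor when values have three decimal places. Less likely, that PC has its own processing method with a different internal standard concentration, dilution factor or scaling.

The quickest test is to export one baseline sample from both PCs and open the files in a plain text editor, since Excel may silently reinterpret them. If the digits match but the separators differ, set the decimal mark explicitly on import. If the values differ by 1,000, match the units and method settings. If the files are identical, follow one post-run value through your calculation by hand, looking especially at the osmolality column the formula actually uses.

Then re-export everything from one PC with one method, which is also the fallback if you can't find the setting. Avoid simply dividing by 1,000, because a separator error can affect values unevenly. A QC shared between batches should agree afterward, and you shouldn't need to rerun any samples.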